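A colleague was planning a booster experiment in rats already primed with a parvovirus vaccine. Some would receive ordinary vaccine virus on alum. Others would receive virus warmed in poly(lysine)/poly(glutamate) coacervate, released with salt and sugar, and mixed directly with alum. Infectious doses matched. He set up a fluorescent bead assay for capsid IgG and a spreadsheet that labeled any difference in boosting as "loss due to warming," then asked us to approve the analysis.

That spreadsheet would blame heat for a deficit likely to appear without it. Coacervate-derived virus on alum should be expected to raise less IgG despite full infectivity, perhaps because accompanying polypeptides shield epitopes or compete for the adjuvant. Reading the sera on beads does not change this. Add an unheated coacervate booster group at matched capsid and alum doses. Compare its geometric mean titer with the ordinary booster's to estimate the formulation effect, and with the warmed group's to estimate heat damage. Evidence is limited, so let that group establish the size.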